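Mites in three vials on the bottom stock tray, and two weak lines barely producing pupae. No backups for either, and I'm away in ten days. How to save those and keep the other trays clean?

Quarantine the whole bottom tray today, and start rescuing the weak lines first, since ten days is only one generation at 25°C. Check neighbouring trays under the microscope, especially around plugs and pupae. Freeze dispensable infested vials, wash the tray, and wipe the shelf, pad and brushes with 70% ethanol.

For infested stocks, inspect the adults and move clean ones to fresh food, then transfer every two days, three times, to leave mites and their eggs behind. Use tight cellulose acetate plugs and handle quarantined flies last. If adults are scarce, brush individual pupae clean and put them in a fresh vial.

Give the weak lines fresh, moist food with a little live yeast and a strip of folded filter paper, at 23 to 25°C. Keep the few adults together, transfer them every three days with minimal CO2, and keep every old vial in quarantine, because those are your backups. If a line dwindles to a few flies, cross its males to suitable balancer virgins so you can recover the chromosome later.

Before leaving, set up two copies of each in separate places, and ask a colleague to check twice weekly. Stand the quarantine box in shallow soapy water, and keep it isolated until two generations are clear.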